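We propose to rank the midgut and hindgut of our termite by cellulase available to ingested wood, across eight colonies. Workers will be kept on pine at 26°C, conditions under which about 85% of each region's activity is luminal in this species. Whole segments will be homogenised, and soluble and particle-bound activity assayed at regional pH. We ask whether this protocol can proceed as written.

Review: The authors will infer what is inside a tube from an extract that includes the tube itself. This always risks counting surrounding material as contents, and it distorts a ranking when the excess is proportionally greater in one sample. That happens in a beetle whose midgut enzymes stay mainly with the tissue while its hindgut enzymes mix with the food. There, contents have to be assayed on their own.

In this termite the luminal share is the same in both regions. Each total therefore exceeds its luminal value by the same factor, which cancels in the ratio. Whole segments will rank the regions adequately, and splitting them would add labour for no gain.

I recommend proceeding. Add soluble and particle-bound activity, express it per gram of termite, and compare whole midgut with whole hindgut within each colony.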